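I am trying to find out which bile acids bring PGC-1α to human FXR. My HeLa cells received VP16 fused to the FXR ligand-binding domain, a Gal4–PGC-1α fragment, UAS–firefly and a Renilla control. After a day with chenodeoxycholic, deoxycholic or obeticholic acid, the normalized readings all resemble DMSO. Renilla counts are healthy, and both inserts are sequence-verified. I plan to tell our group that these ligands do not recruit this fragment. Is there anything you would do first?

That conclusion could label real recruiters as inactive, because your mix lacks FXR's partner, RXR. Although Gal4 supplies DNA binding, PGC-1α recruitment can stay invisible without added RXR, even with obeticholic acid. Endogenous RXR may be too scarce for overexpressed FXR, though that explanation is unproven.

Repeat the experiment with and without an RXRα plasmid carrying neither Gal4 nor VP16. For each well of a 96-well plate, use 50 ng reporter, 5 ng of each fusion and 1 ng Renilla. Titrate RXRα around 5 ng, which is only a starting guess, and equalize DNA with empty vector.

The next day, apply vehicle, obeticholic acid or the weaker chenodeoxycholic acid, with ligands at 10 μM. These unconjugated acids should need no transporter. Read 24 hours later, dividing each firefly/Renilla ratio by the vehicle ratio for that same mix. Check whether RXR shifts the baseline.

Then compare all your ligands at the lowest RXR dose that responds reproducibly. Confirm that induction disappears with empty VP16 plus RXR, and describe any positives as recruitment in RXR's presence.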